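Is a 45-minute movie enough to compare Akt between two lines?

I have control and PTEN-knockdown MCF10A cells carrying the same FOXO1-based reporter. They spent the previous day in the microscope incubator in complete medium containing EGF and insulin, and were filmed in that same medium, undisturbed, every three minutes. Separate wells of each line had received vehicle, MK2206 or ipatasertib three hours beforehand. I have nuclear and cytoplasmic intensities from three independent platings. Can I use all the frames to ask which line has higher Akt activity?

The natural first move is to take each cell's median cytoplasmic-to-nuclear ratio over the whole movie, and that is right for your data.

Early frames become a concern when starved cells are suddenly given growth factors. In MCF10A cells receiving EGF plus insulin, some reporter export during roughly the next hour resists Akt inhibition, probably because other kinases contribute. Those experiments need a later scoring window, validated with inhibitors. However, that hour is counted from stimulation. Your cells had been sitting in the same complete medium for a day, so there is no stimulus transient to wait out.

You can proceed as follows.

1. Subtract the image background from both compartments, and calculate R = cytoplasmic intensity / nuclear intensity for every cell and frame.
2. Remove dying, badly segmented and dividing cells. Shape changes can distort R from about 75 minutes before its sharp mitotic drop, so a cell showing that drop in your short movie should be left out entirely.
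3. Take each remaining cell's median R across all 45 minutes. You are measuring a standing level, so there is no prestimulation baseline to subtract.
4. Confirm that both inhibitors lower R relative to vehicle in each line. Check also that the lines reach similar inhibited values, since different floors could reflect cell shape.
5. Look at the distributions for bunching at an upper limit. If both lines saturate the reporter, similar scores could hide different activities, and you would need cultures settled in lower growth factor concentrations.
6. Calculate a population median for each line in each plating. Compare the lines within platings, treating the three platings as your replicates.

A consistently higher, inhibitor-sensitive R supports higher Akt activity in that line. Your first frame is as usable as your last.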